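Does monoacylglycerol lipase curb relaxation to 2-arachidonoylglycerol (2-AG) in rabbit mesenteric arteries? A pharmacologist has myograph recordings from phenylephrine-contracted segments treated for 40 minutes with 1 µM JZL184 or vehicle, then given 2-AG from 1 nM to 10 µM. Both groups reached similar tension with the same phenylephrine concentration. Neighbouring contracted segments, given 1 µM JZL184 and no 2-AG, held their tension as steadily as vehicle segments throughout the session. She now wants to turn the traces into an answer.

The calculation follows from what contributes to tension. Let B be baseline tension and C the contracted tension, so the active tone is C − B. If 2-AG removes a fraction r of that tone, and the inhibitor independently removes a fraction d, the recorded tension is T = B + (C − B)(1 − r)(1 − d).

Rearranging gives (C − T)/(C − B) = r + d(1 − r). The last term makes an inhibitor that relaxes vessels look like one that strengthens the agonist. This is a concern in rat mesenteric arteries, where JZL184 reportedly reduces tone above roughly 300 nM, although that threshold has little supporting evidence and need not apply to other species.

Here, segments exposed to 1 µM JZL184 alone contracted and held their tone like vehicle segments for the whole session. Thus d is effectively zero, and the ordinary calculation returns r. She can use her existing recordings as follows.

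1. She reads B and C for each segment, then T once the response to each addition has settled.
2. She converts each reading to percentage relaxation using 100 × (C − T)/(C − B).
3. She plots relaxation against log concentration, averaging replicate segments so that each rabbit contributes one curve per treatment.
4. If the curves plateau, she fits them and obtains pEC50, the negative logarithm of the molar concentration giving half the maximal response. Otherwise, she calculates areas under the curves over the same concentration range.
5. She compares inhibitor with vehicle within animals and reports the mean difference with its confidence interval.

A higher pEC50 or larger area with JZL184 supports the idea that the lipase limits relaxation. An unchanged anandamide response would strengthen the case for specificity. If the 2-AG curves do not differ, she should verify enzyme inhibition before dismissing a role for the lipase. Nothing in these recordings calls for repeating them with less inhibitor.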